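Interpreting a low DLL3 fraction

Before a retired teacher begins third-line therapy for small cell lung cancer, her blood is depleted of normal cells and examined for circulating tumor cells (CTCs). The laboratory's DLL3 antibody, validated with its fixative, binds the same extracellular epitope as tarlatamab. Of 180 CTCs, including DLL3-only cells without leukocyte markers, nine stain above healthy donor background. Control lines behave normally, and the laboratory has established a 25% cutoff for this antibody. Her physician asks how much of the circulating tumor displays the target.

The score is the number of positive CTCs divided by all CTCs. Here that is 9/180, or 5%, which is well below the laboratory's cutoff.

Before accepting a low value, compare where the stain and the drug bind. An antibody against DLL3's cytoplasmic tail can mislead, because altered splicing may remove its epitope while leaving the drug's site intact. In this laboratory, however, the two share an extracellular epitope. A change confined to the tail would not hide that site from the stain, so there is no reason to add a second domain stain or sequence the tail.

Report the result in the ordinary way: "DLL3-low. The extracellular epitope bound by tarlatamab was detected on 5% of CTCs (9 of 180)."

The usual limits of a blood stain still apply. Cells may carry antigen below the detection limit, and tumor sites that were not sampled may differ. The physician can treat the finding as unfavorable on average and weigh it with the rest of the clinical picture, remembering that evidence linking CTC scores to benefit is still early.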